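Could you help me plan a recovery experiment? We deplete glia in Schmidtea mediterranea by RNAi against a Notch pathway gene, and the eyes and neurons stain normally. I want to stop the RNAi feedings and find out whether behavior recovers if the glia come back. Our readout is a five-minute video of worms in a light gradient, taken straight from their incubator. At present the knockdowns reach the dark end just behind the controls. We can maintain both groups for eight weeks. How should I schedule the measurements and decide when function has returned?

Most people would repeat the current assay weekly and declare recovery when the groups match. Your groups nearly match already, so you could declare it with the glia still missing. Depleted worms can navigate well at rest, yet lag or fail after sustained stimulation that controls tolerate. Establish that deficit before stopping RNAi.

1. Pilot the challenge below on spare controls, and soften it if their phototaxis suffers.
2. Film both rested groups for five minutes, starting at the gradient's midpoint with outside light excluded.
3. Shake them in planarian water on an orbital shaker at 50 to 100 rpm for 20 minutes, under a direct LED lamp 25 to 30 centimeters away. Match dishes and volumes, and check for warming. Do not substitute a brief vibration.
4. Film again promptly, without dark acclimation. Nobody knows how fast the effect fades, so stagger batches to keep transfers short and equal.
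5. Score position every minute, with darker positions higher, and retain worms that never arrive.
6. Test each group's mean against the midpoint using Bonferroni-corrected one-sample t-tests, omitting time zero, and compare the groups directly.
7. Estimate (knockdown after − knockdown before) − (control after − control before), accounting for batches and repeated measurements. A negative value is the deficit to follow.

Then repeat this, perhaps every two weeks, in controls, worms taken off RNAi and worms kept on it. Recovery means that the value approaches zero, with a narrow confidence interval and normal baseline behavior, while remaining negative under continued RNAi. Retest some unstimulated worms for repetition effects, examine speed and heading to separate movement from orientation, and stain a sample for glia after each session.

The evidence for this challenge is limited, so confirm it works for you first. Notch also acts in other tissues, so even parallel recovery of glia and behavior would not prove causation.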